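In cultured adult rat dorsal root ganglion neurons, expressing the AKAP9 fragment that displaces endogenous AKAP9 from the Golgi reduces long-term viability. Using it to film axon initiation, even overnight, can cost you the recording, and dying cells could be mistaken for neurons that fail to initiate.

One possible, untested explanation is that the fragment accumulates at the Golgi. Alternatively, losing Golgi AKAP9 may itself be harmful, in which case a knockout might only postpone the damage.

CRISPR knockout is workable for imaging as late as 64 hours after injury, though it has not been shown to give better survival. Nucleofect freshly dissociated cells with a BFP-marked Cas9 construct targeting AKAP9 and a membrane GFP, using 0.5–1 µg of each and at most 2 µg in total. Confirm any defect with an independent guide.

Stain sister coverslips for AKAP9 and GM130 at 48 hours to confirm depletion. Axons normally start at 24–30 hours, and depletion that early is not established, so stain then too if you will interpret early failures.

Film every 10–20 minutes with 20–50 ms exposures, for 10–24 hours per recording. Cover longer periods with staggered windows, such as 24–40 and 48–64 hours. Score initiation blind among living, initially axonless neurons, and count deaths separately. Expect most neurons without the Cas9 construct, but few with it, to initiate. The plasmid itself could impair growth, so include a non-targeting guide.

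To check for harm, follow the same marked neurons from 24 hours until a day past your endpoint. Compare knockout with the non-targeting guide, or fragment with GFP alone, using equal DNA. Keep a tool if Golgi AKAP9 falls, survival matches controls and controls grow axons. If fragment cells die, try knockout. If knockouts die too, failed initiation may reflect sickness. This shows whether and when cells die, but not why, because knockout may remove AKAP9 more slowly and less completely.

This guidance covers one fragment construct in dissociated neurons from adult male rats. Whether it holds with weak or inducible expression, beyond 64 hours, in human neurons or in vivo is not established.

The fragment is right for simply showing that AKAP9 can be displaced at 24 hours, which needs no later survival. It is also workable for γ-tubulin staining or proximity ligation then, and for brief microtubule movies. When its harm begins is not established, so confirm that cells are healthy before interpreting those readouts.

Keep the fragment for short readouts. For longer imaging, start with knockout, and claim an initiation defect only if knockout neurons survive as well as their controls.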